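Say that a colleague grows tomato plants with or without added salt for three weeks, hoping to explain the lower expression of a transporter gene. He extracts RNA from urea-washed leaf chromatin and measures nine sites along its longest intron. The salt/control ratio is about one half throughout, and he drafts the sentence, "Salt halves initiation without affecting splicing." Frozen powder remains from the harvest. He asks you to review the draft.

The sentence goes beyond the data. Faster splicing predicts a falling ratio in purely nascent RNA, but washed chromatin can lack that fall in a long plant intron. This is not established for salt-treated tomato, so he should use the spare powder to check.

The most valuable addition is total RNA at the same nine sites. Before taking ratios, he should calibrate the control profile against genomic DNA. If it declines from 5' to 3', lariat degradation is faster than elongation and cancellation of their gradients is unlikely. With both speeds unchanged, a salt/control total ratio that rises toward the 3' end then means slower splicing. If the control is flat or rising, he must allow for cancellation. Without this plot he cannot assign a direction.

He should next constrain elongation by polymerase profiling. Counts from −150 to +400 bp around the first major polyadenylation site, divided by the remaining gene-body counts, give an index whose fold change estimates the speed change at constant termination dwell time.

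He can then fit both ratio profiles jointly for changes in initiation F and splicing rate ks:

S(x) = F × [(L − x)/v + 1/ks + f × x/kd]

Here x is position, L intron length, v elongation speed and kd lariat degradation speed. The lariat fraction f equals 1 for total RNA and takes one fitted value for chromatin in both treatments. He should compare chromatin f = 0, free f and a version in which salt changes kd, since overlooking slower degradation exaggerates a splicing increase.

Last, he should measure spliced/unspliced ratios and mRNA half-lives in both treatments. At steady state, ratio times decay rate gives the splice-site cleavage rate.

He can keep his sentence if both fractions' ratios are flat and cleavage is unchanged. If the fits and cleavage estimate agree on a shift, he should report altered splicing in that direction.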